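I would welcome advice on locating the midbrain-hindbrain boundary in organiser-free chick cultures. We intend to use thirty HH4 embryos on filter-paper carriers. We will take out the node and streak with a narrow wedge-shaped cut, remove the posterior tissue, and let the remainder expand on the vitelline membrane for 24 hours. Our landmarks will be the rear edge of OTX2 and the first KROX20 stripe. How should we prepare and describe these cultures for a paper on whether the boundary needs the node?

The wedge is what catches my eye, because it leaves a slot between the neural plate halves. They develop apart, collide and bend back into it, often carrying OTX2 behind KROX20. Your landmarks would then be displaced by the dissection.

Bring the wedge's sides together using an eyelash knife. Encircle the explant, close to its margin, with small membrane burns from a soldering iron at 250°C. Recheck contact and note the original axis before incubating. At HH4 this gives a healed midline, normal order and sharper boundaries after a day.

Include tightly confined intact embryos as controls. Co-stain for CHORDIN and analyse positives separately, since they retain or have regenerated node-derived tissue. Cut extras, as roughly a fifth will be positive and about a third will lack KROX20.

You can safely write that closure and confinement were used together to prevent mechanical reversal. Saying that spreading causes reversal would overreach, given that the slot could be sufficient by itself. Report boundary positions from healed, CHORDIN-negative explants showing both markers, and describe the two steps as one procedure.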